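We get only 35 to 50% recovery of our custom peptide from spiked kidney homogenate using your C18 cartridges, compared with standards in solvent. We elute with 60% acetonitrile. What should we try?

First check whether the peptide is really being lost. If you use LC-MS, comparison with solvent standards counts ion suppression as poor recovery, and kidney extracts often suppress strongly.

Spike blank homogenate before extraction, spike blank extract afterwards, and run both against your solvent standard. Save the flow-through, wash and a second, stronger elution, then follow the result:

1. If the post-extraction spike is also low, you have suppression. Dilute the extract fivefold and use matrix-matched standards, ideally with an isotope-labelled internal standard.

2. If peptide is missing from every fraction, suspect kidney peptidases or protein binding. Work on ice and acidify before spiking, for example to 1% TFA. Better recovery from preboiled homogenate points to degradation. For binding, try 4 to 6 M guanidine hydrochloride.

3. If it is in the flow-through or wash, condition and equilibrate fully, load slowly in 0.1% TFA with under 5% organic, and halve the tissue load.

4. If it is in the second elution, use two portions of 70 to 80% acetonitrile with 0.1% formic acid.

Use low-binding tubes and avoid evaporating to complete dryness, since peptides may not fully redissolve. If retention or suppression remains a problem, switch to mixed-mode cation exchange for a basic peptide or anion exchange for an acidic one.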